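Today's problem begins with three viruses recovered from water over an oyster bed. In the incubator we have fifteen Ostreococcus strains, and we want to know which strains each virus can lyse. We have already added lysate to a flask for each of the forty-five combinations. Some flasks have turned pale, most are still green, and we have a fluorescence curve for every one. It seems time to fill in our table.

That table needs two lysis results for every pair, one from liquid and one from soft agarose. A virus can leave a flask green yet clear the same strain on a plate. With less susceptible hosts, you might overlook roughly half the plate positives, though that estimate rests on little evidence. Occasionally only the flask lyses. We do not yet know why, and more flasks will not uncover the difference.

So run both together, with common lysates, starters, lighting and temperature. Suspend exponentially growing cells in 0.15% agarose medium, add duplicate 3 µl drops of lysate, and grade the clearing a week later. In liquid, begin near 10^6 cells and 10^7 particles per ml, and watch the ratio of infected to control fluorescence for about fifteen days.

Count particles too, because production can occur without visible death. When the formats conflict, repeat with dilutions and look for individual plaques, which show that the virus propagates. Then report plates, liquid and production separately. If both lysis tests are negative, write "no detected lysis".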